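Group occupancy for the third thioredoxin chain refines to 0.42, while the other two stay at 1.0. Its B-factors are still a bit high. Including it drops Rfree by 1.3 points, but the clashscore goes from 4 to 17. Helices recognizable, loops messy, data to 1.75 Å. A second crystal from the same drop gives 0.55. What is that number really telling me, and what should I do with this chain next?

It suggests that the chain occupies that position in roughly 40 to 50% of unit cells. Occupancy trades off against B factors, so 0.42 and 0.55 may not really differ. The Rfree drop supports keeping it.

Look at where the clashes are, with symmetry mates displayed. If they involve its loops, replace the chain with a copy of your best one, refine with reference restraints and trim unsupported residues. Delete overlapping waters, or make them and any competing side chains alternates with complementary occupancy. If it overlaps its own mate across a twofold, cap occupancy at 0.5, exclude those contacts and test for twinning, missed superlattice spots and a lower-symmetry space group. If the overlap is real and obscures the loops, you could rebuild at full occupancy in a temporary doubled cell, symmetry permitting, with reindexed data and free flags on unmeasured reflections so REFMAC fills them in and separates the copies. This is model-biased and unproven at half occupancy, so validate and deposit in the true cell.

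Refine both datasets identically, starting from occupancies of 0.3 and 0.7 to check convergence, and use whichever gives the clearer omit map.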